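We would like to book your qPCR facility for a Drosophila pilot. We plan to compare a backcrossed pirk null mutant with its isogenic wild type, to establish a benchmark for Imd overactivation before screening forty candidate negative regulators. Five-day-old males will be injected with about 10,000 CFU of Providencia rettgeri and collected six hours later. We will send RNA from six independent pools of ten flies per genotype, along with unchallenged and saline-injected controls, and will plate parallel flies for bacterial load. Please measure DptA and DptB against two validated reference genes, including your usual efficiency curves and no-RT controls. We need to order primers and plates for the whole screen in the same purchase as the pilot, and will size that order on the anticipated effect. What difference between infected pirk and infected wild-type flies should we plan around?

Pirk is a feedback inhibitor that is induced by Imd signalling and then dampens it near the receptor. Losing it should raise Diptericin only if that brake is what limits transcription when the flies are collected. With about 10,000 live Providencia injected and multiplying, I doubt that it is. The wild type will be receiving a large and growing supply of peptidoglycan, and at six hours both genotypes may be transcribing DptA and DptB about as fast as they can.

The timing points the same way. Pirk has to be made before it can act, and much of its effect should be on how high the response stays and how quickly it subsides. Six hours into an uncontrolled infection, there has been little opportunity to shut anything down. So although a pirk null is a natural positive control, I cannot assume it will behave as one under this challenge.

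I am not worried about genetic background, given the backcrossing, or about wounding and assay performance, given the saline group, reference genes and efficiency curves. Your plating will show whether unequal bacterial loads complicate the comparison. None of those, however, would create room for an increase if the response is already near its ceiling. I would also be wary of expressing each genotype as induction over its own unchallenged flies, since a raised mutant baseline could make it look less responsive. The infected groups should be compared directly.

I would plan around little or no difference, meaning a ratio near one and probably below twofold. I am moderately confident of that, though it is an expectation from the mechanism and I cannot give you a precise figure. If pools vary by about half a cycle, six per genotype would reliably detect only something approaching twofold. A flat result would then say little about pirk, and the same conditions could miss real regulators among your forty.

For the purchase, I would budget for detecting about 1.5-fold, which at that variability means roughly twelve pools per genotype, and more if you correct for forty comparisons. The primers and plates will serve whichever challenge you finally use. Spend a few of those plates extending the pilot to a lower dose of heat-killed bacteria, sampled at six and twenty-four hours, and start the screen only under a condition where pirk clearly separates from wild type.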